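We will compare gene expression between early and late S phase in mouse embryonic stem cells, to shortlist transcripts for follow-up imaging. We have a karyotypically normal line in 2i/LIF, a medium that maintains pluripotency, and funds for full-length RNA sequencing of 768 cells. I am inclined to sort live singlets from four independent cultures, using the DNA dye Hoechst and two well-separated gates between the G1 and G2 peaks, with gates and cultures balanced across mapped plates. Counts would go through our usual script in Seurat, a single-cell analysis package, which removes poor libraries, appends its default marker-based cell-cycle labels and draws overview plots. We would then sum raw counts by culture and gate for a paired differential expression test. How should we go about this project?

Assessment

Hoechst binds DNA and can interfere with topoisomerases and transcription, so staining might provoke a stress response. Both gates come from the same stained tube, however, and share the exposure, so the common response drops out of the paired comparison. Stem cells can also pump the dye out, but serious efflux would visibly blur the G1 and G2 peaks, and modest mixing between well-separated gates would mainly shrink real differences.

The gates also select for size, since late S cells are larger and contain more RNA. Library normalization removes that overall increase, leaving changes in relative abundance. Replication timing might add modest gene-specific dosage effects, but those would be real differences between early and late S, and reasonable candidates for imaging.

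The Seurat labels look more worrying. Its scores measure marker expression against control genes chosen from the same dataset, and any cell with neither a positive S score nor a positive G2/M score is called G1. In a sample made almost entirely of S phase cells, it may well label many as G1 or G2/M, and the default lists use human gene names besides. That would hurt if we filtered, grouped or regressed on those calls. Following the counts through, though, the script only appends them. Cells are removed for library quality, grouped by their recorded gate and summed as raw counts, so the labels can color a plot oddly but never reach the test.

Summing does reduce 768 cells to eight samples, leaving three residual degrees of freedom after pairing. Yet cultures are the true replicates, each sum pools up to 96 cells, and standard count models share variance information across genes. That is adequate for a shortlist, and balanced plates keep batch separate from gate.

The design is very likely to deliver what we need, so we should proceed as described: sort the four cultures, sequence, sum by culture and gate, run the paired test and take the strongest consistent changes to imaging.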